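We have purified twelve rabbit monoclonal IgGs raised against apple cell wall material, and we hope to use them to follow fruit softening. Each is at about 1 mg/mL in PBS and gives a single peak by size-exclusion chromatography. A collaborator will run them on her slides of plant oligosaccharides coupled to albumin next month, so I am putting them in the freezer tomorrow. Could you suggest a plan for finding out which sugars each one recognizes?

Before freezing, mix four volumes of each antibody with one of 1 M trehalose, giving 0.2 M, or add BSA to 1%. Store single-use aliquots at −80 °C. Freezing in PBS alone can give IgG new binding that resembles real sugar specificity, even while the size-exclusion peak stays normal.

Judge quality on her slides instead. The vulnerable spots may differ between arrays, so have her compare an unrelated IgG fresh and after repeated freezing without stabilizer. Spots that gain signal are your damage indicators. Set aside any antibody that binds only those until you can retest fresh material.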